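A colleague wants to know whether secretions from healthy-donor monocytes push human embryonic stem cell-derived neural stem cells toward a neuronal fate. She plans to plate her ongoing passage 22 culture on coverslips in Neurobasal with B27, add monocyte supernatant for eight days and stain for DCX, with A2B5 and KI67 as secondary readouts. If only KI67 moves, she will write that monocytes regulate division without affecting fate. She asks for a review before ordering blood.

The plan could produce that pattern even if the secretions can affect differentiation. In one line of this kind, and possibly others, monocyte-conditioned medium lowers KI67 in Neurobasal with B27 while DCX and A2B5 stay level. In KnockOut DMEM/F-12 with B27, KI67 falls and both markers rise. The base is therefore the most important thing to change. Her culture's age matters for the glial readout: at passages 20–30 that line keeps its DCX response but lacks the A2B5 response, which could make an effect look purely neuronal.

I recommend the following procedure.

1. Thaw neural stem cells that will be below passage 10 at treatment.
2. Prepare serum-free KnockOut DMEM/F-12 with 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic, without EGF or FGF2. Avoid conditioning in RPMI with 10% serum, which gives no monocyte-specific response in that line.
3. Incubate 2 × 10^5 CD14+ monocytes per 200 µl of this medium for 48 hours, beside a cell-free portion. Collect both media and check monocyte viability.
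4. Plate the stem cells in KnockOut DMEM/F-12 with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. Keep the B27, since substituting 1% N2 makes wells much noisier.
5. Add conditioned medium at 5%, 12.5% and 25%, with matching cell-free controls.
6. Replace 80% of the medium on day 4, maintaining each dose.
7. Stain on day 8. Count all cells as well as positive ones, since poorer growth or survival of other cells can inflate a percentage.
8. If the markers are flat, compare 25% conditioned medium, 25% cell-free medium and a known differentiation inducer in both bases on one plate. A negative for these conditions requires no response in either base, viable monocytes and a working inducer.

She should describe any DCX increase as an early marker response in the named base, since it does not demonstrate mature neurons. She can order the blood once the young cells are growing and the KnockOut DMEM/F-12 is in hand.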